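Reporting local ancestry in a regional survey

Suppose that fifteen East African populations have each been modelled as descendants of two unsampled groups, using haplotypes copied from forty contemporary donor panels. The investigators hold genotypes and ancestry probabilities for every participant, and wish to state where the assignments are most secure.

Rank the fits by panel contrast, Rst, keeping the panels comparable. After reconstructing sources a and b from their likeliest segments, average [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]) across panels p, where F is Fst. Divergence between the sources themselves can be essentially uncorrelated with expected accuracy in real populations, since donors equally related to both can scarcely distinguish them. Rst does better, though only moderately and on limited evidence. Low values also warn of false confidence, so check those fits through independent dating and simulations that exclude the true sources from the donors.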